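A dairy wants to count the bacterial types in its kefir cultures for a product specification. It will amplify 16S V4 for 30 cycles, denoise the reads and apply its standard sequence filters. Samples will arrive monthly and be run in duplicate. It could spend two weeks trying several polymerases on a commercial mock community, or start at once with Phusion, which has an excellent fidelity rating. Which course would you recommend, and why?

Model answer: Starting at once means letting a published figure stand in for performance on the actual job. That works if the figure measures the fault that reaches the final result. When there are two separate faults, a product can excel on one and do badly on the other, and later processing may remove only the first.

Phusion's rating concerns base substitutions, which denoising cuts roughly tenfold. Kefir also supplies related templates on which incomplete strands can prime, making chimeras. Filters miss many of these, so the specification would probably claim too many bacterial types. Duplicates would share the bias.

The dairy should spend the two weeks, because fidelity cannot rank enzymes for chimeras. As a starting expectation from one laboratory's conditions, Phusion yields around 8% chimeric reads, against around 1% for the less faithful AccuPrime. It should run both, with KAPA HiFi, on the mock and on kefir extracts, at 30 cycles and at lower numbers. It should generate every two-parent chimera of the mock sequences and flag reads at least three bases closer to one of these than to any single reference. The enzyme to adopt is the one combining few flagged reads with low denoised error and usable yield.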